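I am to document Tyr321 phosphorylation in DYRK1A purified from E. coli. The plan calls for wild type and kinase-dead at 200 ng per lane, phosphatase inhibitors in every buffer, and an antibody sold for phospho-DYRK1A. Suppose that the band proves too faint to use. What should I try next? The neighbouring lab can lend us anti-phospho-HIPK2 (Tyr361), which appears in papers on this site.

Most people would suspect phosphate loss during purification, but inhibitors throughout make that unlikely.

What bothers me is how I would judge a replacement. I would be picking the strongest contrast against a blank that lacks every self-added phosphate. Such a contest can reward a probe for binding more sites, so the least selective one might win.

I could easily prefer the borrowed antibody and then overstate loop phosphorylation. For all its citations and epitope similarity, it detects bacterially expressed DYRK1A-Y321F, probably via other autophosphorylated tyrosines. My two lanes would support tyrosine autophosphorylation without placing it at Tyr321.

My next move should therefore be to express Y321F beside the other two proteins and screen candidates on all three, normalised to total DYRK1A. A usable antibody must see wild type and leave Y321F at kinase-dead background, while a general phosphotyrosine antibody confirms that Y321F still modifies itself. Failing that, I'll request tandem mass spectrometry.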